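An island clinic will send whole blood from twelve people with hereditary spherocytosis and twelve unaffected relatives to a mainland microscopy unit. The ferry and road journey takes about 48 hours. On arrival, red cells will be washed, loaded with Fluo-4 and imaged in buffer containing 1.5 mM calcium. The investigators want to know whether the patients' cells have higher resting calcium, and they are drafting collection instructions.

Resting fluorescence reflects the balance between calcium entry and extrusion in the assay buffer. Transport must therefore deliver cells with tight membranes and enough ATP to pump.

Warm heparin keeps plasma calcium available and pumps turning, but spends the fuel. Cells arrive leaky and read high. Warm EDTA also leaves them damaged. Chelation itself barely shifts a fresh baseline, so we are free to use a citrate-based preservative.

The main rule follows: supply fuel and slow its consumption. Fill citrate-phosphate-dextrose-adenine (CPDA) tubes to their nominal volume and ship at 4°C without freezing, alongside healthy blood.

Returning calcium can briefly overload cells, so wash and load with glucose and calcium, then read at a fixed time on the plateau.

Burst cells vanish from the images, so calculate percent hemolysis as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin.

Finally, perfect preservation implies R(t) = F(t) / F(fresh) = 1, where F is one donor's fluorescence. Support for this method is sparse and inconsistent across laboratories, so measure R in intermittently shaken patient and control blood at 24, 48 and 72 hours. Ship only if its departure from 1 is small beside the effect sought.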